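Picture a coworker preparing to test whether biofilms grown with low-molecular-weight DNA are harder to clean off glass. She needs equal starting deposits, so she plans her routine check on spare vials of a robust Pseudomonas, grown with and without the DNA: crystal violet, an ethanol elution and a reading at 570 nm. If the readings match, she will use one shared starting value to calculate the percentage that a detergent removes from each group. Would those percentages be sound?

The shared starting value is the weak point. Robust Pseudomonas biofilms grown on glass with low-molecular-weight DNA hold back more dye from ethanol than controls do, even though their ethanol readings are similar. The residue can differ about twofold. She could therefore credit a difference to detergent resistance when it was there before any cleaning, and more spare vials would not reveal the error.

After reading the ethanol, she should drain the same vials and elute both groups for 1 hour with an equal volume of 10% v/v acetic acid, then read at 570 nm. The detergent-washed vials need the same two elutions. Groups should be compared separately in each solvent, since the raw absorbances are not on a common scale.

The extra dye might reflect a denser ring of cells or DNA lodged in the ring, so any claim about cells removed needs an independent count. She should drop the shared baseline and compare each group's washed vials with its own unwashed vials, in both fractions.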